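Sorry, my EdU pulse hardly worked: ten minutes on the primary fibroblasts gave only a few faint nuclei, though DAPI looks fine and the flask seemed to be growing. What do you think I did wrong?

You may have done nothing wrong except pulse too briefly. Ten minutes works in fast-growing lines, but primary fibroblasts often have a small S phase fraction and can label weakly. Next time, use 10 µM EdU for one to two hours on cells at about 50% confluence, a day or two after plating. Add it as a 2x solution in warm medium to an equal volume of their existing medium, since cooling the cells slows replication.

A short pulse mainly explains faintness, though, and the next suspect for that is the click reaction. Ascorbate, the buffer additive in most kits, oxidises readily, so make it fresh and discard any stock that has yellowed. Mix the cocktail in the stated order and use it within 15 minutes. Fix in 4% formaldehyde for 15 minutes, permeabilise in 0.5% Triton X-100 for 20, and react for 30 in the dark. Keep EDTA and sodium azide out of the preceding washes. Good DAPI staining tells you nothing about this chemistry.

The other possibility is that few cells were cycling. Confluence, low serum and late passage all reduce the S phase fraction, even in a flask that still fills slowly. Large, flat cells suggest senescence, in which case thaw an earlier passage.

To tell these apart in one run, label fibroblast coverslips for ten minutes, two hours and 24 hours. Include a no-EdU control and a ten minute pulse on a fast line such as HeLa, and stain everything with the same cocktail. If the HeLa are faint too, replace the click reagents and then the EdU. If the longer pulses give many bright nuclei, it was the timing. If only a few are bright after 24 hours, the culture is largely not cycling, which Ki-67 staining can confirm.

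Should your experiment need ten minutes, try 20 to 50 µM EdU with a picolyl azide detection kit, which is more sensitive.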